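When does a blank stop being valid? In calcium imaging through a mouse's skull, a resting baseline can fail as soon as the animal runs. The image brightens independently of calcium, possibly because narrowing vessels leave less blood to absorb light, and this resembles neural activity.

In cultures grown on coloured wood hydrolysate, a sterile blank fails when the bacteria lighten their medium. The loss of colour conceals growth measured by optical density. In each case, the background changes where the blank cannot follow.

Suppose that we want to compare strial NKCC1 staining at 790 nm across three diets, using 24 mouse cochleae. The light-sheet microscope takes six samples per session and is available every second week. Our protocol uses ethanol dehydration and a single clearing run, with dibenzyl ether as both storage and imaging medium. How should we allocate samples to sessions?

The readings span weeks in which the specimen's own light may change and be recorded as signal. The stria vascularis corresponds to the blood or medium, and storage to the running or incubation. Here the background happens to rise: after one to two weeks in dibenzyl ether, nonspecific strial fluorescence appears at 647 and especially 790 nm, by an unknown mechanism. Later sessions would overstate NKCC1, and balancing diets across them would leave real differences buried in that glow.

Schedule the clearing along with the imaging, regardless of dye stability. Use five sessions, each including all three diets and a control without primary antibody. Stagger the staining, start dehydrating each batch about three days ahead, and image within a week. Avoid rocking at every stage, since it can rupture the organ of Corti.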